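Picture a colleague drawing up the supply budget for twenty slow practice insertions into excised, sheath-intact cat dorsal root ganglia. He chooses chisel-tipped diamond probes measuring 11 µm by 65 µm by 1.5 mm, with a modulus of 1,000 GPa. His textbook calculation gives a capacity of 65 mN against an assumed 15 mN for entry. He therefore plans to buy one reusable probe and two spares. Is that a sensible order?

The budget assumes that nearly every attempt will succeed. With these probes, he should expect roughly a fifth to over half to end in buckling or breakage, despite the fourfold margin. That means anywhere from about four to more than ten failed attempts, so three probes could run out early.

The money is better spent on stiffness. His 65 mN comes from P = π²EI/(KL)² with K = 0.7, which treats the tip as pinned. Here E is the modulus, L is the unsupported length, and I is width × thickness³/12. Using the worst-case free tip, K = 2, gives only about 8 mN.

He should make that free-tip load at least about three times the entry force, measured with a shank too stiff to buckle. Budgeting for 30 mN, the upper end of the usual range, gives a target of 90 mN and a thickness of about 25 µm. If that is too bulky, his 11 µm plate enters reliably when made as a T-section with a rib 27.5 µm deep.

He should price one of those two designs and keep the spares for handling accidents.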